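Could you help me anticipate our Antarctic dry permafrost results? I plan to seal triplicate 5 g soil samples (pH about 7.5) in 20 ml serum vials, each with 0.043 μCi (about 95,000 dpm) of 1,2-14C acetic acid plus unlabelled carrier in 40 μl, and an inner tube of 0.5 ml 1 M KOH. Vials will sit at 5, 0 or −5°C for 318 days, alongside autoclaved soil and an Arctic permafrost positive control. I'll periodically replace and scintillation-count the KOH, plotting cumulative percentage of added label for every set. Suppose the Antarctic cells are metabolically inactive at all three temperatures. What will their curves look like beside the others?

The KOH is intended to collect respired carbon dioxide, but it retains any volatile acid, and the scintillation counter cannot distinguish labelled carbonate from labelled acetate. The question is therefore how much substrate can reach the trap without being metabolised.

With a pKa near 4.8, acetic acid is only about 0.2% protonated at pH 7.5, and cold further limits its volatility. That would make transfer negligible in a short incubation of wet soil. Here, however, the label is concentrated in very little water, the protonated fraction is continually replenished, and the KOH acts as a permanent sink for 318 days. A rough estimate, assuming a tenth of a millilitre of soil water and a few centimetres of diffusion path, puts transfer on the order of one to a few percent, with considerable uncertainty from moisture, sorption and local buffering. Even 1% is 950 dpm, well above a counter background of a few tens. Abiotic oxidation on minerals or volatile impurities in the stock could add a little more.

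Autoclaved soil experiences the same transfer and is the appropriate baseline. Autoclaving can alter moisture and mineral surfaces, so a small offset from untreated soil would not establish metabolism. Such a mismatch is unlikely to rival an active positive control, but it matters for differences of around a percentage point.

Inactive Antarctic samples should therefore give slowly rising curves rather than flat lines at zero, probably ending at roughly one to a few percent and approximately overlapping the autoclaved curves at each temperature. They may rise somewhat faster at 5°C than at −5°C for purely physical reasons. The active Arctic soil should climb well above them, especially at the warmer temperatures. Only a clear excess over matched sterile soil indicates respiration, and precipitating a trap aliquot with barium chloride and carrier carbonate would separate labelled carbon dioxide from transferred acetate.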